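A switch that we call off is often only turned down, and a sensitive readout can make the remainder look large.

Take yeast secreting a protein from a methanol-inducible promoter. On a colony blot, a strong producer can stain as darkly without methanol as with it. Probably a trickle of protein collects on the membrane until the stain saturates.

Or take mice in which doxycycline triggers a permanent label in one mammary cell type. Pregnancy can bring out labelled cells of another type with no drug at all, probably through promoter leak. Both readouts keep a running total of something assumed not to happen.

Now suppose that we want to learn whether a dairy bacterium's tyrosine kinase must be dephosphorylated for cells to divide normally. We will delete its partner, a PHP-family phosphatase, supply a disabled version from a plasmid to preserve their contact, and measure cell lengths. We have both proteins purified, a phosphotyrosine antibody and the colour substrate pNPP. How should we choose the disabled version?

We too are about to declare something off after a small intervention. Whatever activity survives can add up, given enough material and time. Here the mutation is our switch, and phosphate lost from the kinase is our running total. If the mutant still removes it, normal division would wrongly persuade us that dephosphorylation is unnecessary.

Indeed, a PHP phosphatase lacking a predicted metal-binding histidine in motif II can appear dead on pNPP and phosphopeptides, yet match wild type on its kinase in an endpoint assay. That is known for one enzyme, and the reason is unsettled.

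So make several mutants, favouring alanine at the catalytic arginine of motif III. Incubate 5 µg of each with 5 µg of phosphorylated kinase in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Blot for phosphotyrosine and total kinase. Take into cells only a mutant that leaves their ratio at the no-enzyme value while wild type lowers it.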